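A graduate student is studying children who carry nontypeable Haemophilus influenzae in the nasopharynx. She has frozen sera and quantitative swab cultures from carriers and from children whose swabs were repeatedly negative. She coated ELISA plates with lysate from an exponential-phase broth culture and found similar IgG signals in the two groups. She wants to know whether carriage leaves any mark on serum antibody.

**1. Why is it too early to say that carriage has no effect?**

An ELISA detects antibodies only to antigens on the plate. Colonizing bacteria often live in biofilms, whose proteins differ from those of broth cells. In pneumococcal carriage, broth lysate can therefore understate responses and hide group differences. Extending this to Haemophilus is a hypothesis she must test.

**2. What should she do with her stored sera?**

She should run them against biofilm and broth lysates of one strain. First she should confirm strong biofilm formation by crystal violet staining, since a poor former adds little signal. Using medium suitable for Haemophilus, she then harvests a washed adherent layer and a mid-log culture, lyses them identically, and coats each at 2 µg/mL with equally low detergent. Every serum goes on both at an unsaturated dilution.

**3. What would reveal a missed response?**

Carriers would separate from noncarriers on biofilm lysate while negative control serum stayed low on both coatings. She should report both background-corrected signals and each child's biofilm-to-broth ratio, distrusting ratios when the broth signal is near background.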